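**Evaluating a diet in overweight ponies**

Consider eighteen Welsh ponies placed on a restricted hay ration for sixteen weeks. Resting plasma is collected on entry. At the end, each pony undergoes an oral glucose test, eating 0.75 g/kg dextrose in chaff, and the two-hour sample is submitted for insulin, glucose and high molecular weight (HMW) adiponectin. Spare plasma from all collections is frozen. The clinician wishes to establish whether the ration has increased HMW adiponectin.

Subtracting the entry value from the final one adds together two effects, that of the ration and that of the test meal. In-feed glucose raises HMW adiponectin by roughly 20–50% within two hours, enough to make an ineffective diet look successful. This is easily overlooked because total adiponectin barely moves. The mechanism is unknown.

A valid comparison requires pre-meal blood on both occasions.

1. **Establish the timing.** Record when each existing sample was taken relative to feeding.
2. **Replace post-test values.** Assay frozen plasma drawn before the final dextrose meal, or collect a new resting sample while the ponies remain on the ration. If neither is possible, state that the effects of diet and sampling cannot be distinguished.
3. **Standardise new collections.** Remove hay and concentrates for at least three hours, and sample ahead of any grain or lush grazing. Keep these conditions the same at every visit.
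4. **Bleed twice at each test.** Immediately before offering dextrose, collect blood for HMW adiponectin, baseline insulin and glucose, and any HMW-to-total ratio. Collect again at two hours for insulin and glucose, by catheter or a second venepuncture.
5. **Estimate the change.** Subtract each pony's resting entry value from its resting final value.
6. **Measure the bias locally.** Where same-day pairs exist, subtract the pre-meal concentration from the two-hour concentration. Apply a Wilcoxon signed-rank test to the differences, and compare their size with the apparent dietary gain.

No conversion factor can substitute for the correct sample. Around one animal in three shows no rise, while mares, ponies and lighter animals tend to show larger ones. Adjusting for insulin or glucose responses is also unlikely to help, as neither appears to predict the increase. Finally, the duration of the rise is unknown, so blood taken later that afternoon cannot be assumed to represent rest.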